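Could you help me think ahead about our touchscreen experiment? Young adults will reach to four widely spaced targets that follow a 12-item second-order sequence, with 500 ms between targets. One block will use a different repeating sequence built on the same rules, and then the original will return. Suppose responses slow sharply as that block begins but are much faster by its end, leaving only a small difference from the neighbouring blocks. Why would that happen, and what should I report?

Whenever performance recovers within a block, its average understates the initial cost. In tasks like yours, anticipatory gaze can start following the new sequence within two or three repetitions, and turn back as quickly. Knowing the rules may speed learning, or people may simply abandon old predictions and guess. How much this biases response times isn't established.

Plot median correct response time per repetition. If early trials are meaningfully slower, try subtracting the last training block's first two repetitions from the switched block's first two. Report this unvalidated score beside your whole-block contrast.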